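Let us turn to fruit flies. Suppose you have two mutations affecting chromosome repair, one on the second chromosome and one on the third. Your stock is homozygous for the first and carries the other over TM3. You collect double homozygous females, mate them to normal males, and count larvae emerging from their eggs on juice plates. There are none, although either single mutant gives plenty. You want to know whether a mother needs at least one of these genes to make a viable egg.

Before answering, obtain those females by another route. They lack TM3, but they all came from parents that carried it, so your counts cannot separate their genotype from their stock history. Collecting more eggs leaves that problem untouched.

The reason for caution comes from worms. There, mus-81; him-6 and slx-1; him-6 mothers appear to have no viable offspring when derived from him-6/nT1. Put the chromosome I mutation over hT2 instead, as you should for those strains, and something like one egg in six hatches. Nobody knows why, background differences have not been fully excluded, and this does not establish that TM3 does anything similar. You have to check.

So balance the second-chromosome mutation instead, or recover the double from unbalanced heterozygotes by genotyping. Measure hatching from first-generation homozygous females, and compare it with the product of the single-mutant hatch fractions. Repeat with another allele. If both routes give zero, your claim is much stronger. If they differ, report both. Until then, name TM3 in your result and say it may contribute.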